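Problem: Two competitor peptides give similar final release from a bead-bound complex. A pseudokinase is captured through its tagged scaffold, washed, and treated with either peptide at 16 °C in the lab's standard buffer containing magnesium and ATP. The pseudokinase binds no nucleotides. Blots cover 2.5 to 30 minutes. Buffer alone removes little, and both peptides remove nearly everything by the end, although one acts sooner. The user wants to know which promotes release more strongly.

A washed kinase–substrate complex can behave as though it has lost the ADP that kept it stalled. That matters when ADP departure is the slow step that a regulator controls, as appears true for aPKC–Par6 on Lgl. Added ATP then bypasses the regulation, and the complex needs reloading with Mg-ADP before regulators can be compared.

This pseudokinase binds no nucleotides, so there is no ADP to lose and no pocket for ATP to refill. Preloading would accomplish nothing. Analyze the existing time courses in the ordinary way.

Divide each pseudokinase band by its scaffold band and normalize to the starting sample. Fit F(t) = P + (1 − P)exp(−kt), with P as the fraction that stays bound. Compare the initial rate, k(1 − P), for each peptide with the early slope in buffer. The endpoints agree simply because both reactions have nearly finished. Provided that the peptide concentrations match and the difference holds across replicates, report the faster peptide as the stronger promoter of release at that concentration.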